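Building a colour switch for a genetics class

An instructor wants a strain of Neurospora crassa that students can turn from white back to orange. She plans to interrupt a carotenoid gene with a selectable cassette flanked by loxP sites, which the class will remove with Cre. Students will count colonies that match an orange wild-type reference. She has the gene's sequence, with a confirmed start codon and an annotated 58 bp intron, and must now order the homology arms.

The arms should meet about 7 bp upstream of the start codon, with no native bases deleted. The cassette then silences the gene by separating it from its promoter.

An intronic cassette can also give white colonies, but the two positions differ after excision. Cre leaves a 34 bp loxP site and any cloning sequence outside the repeats. In a short intron, this scar can substantially weaken gene function even with the donor, branch point and acceptor intact, possibly because it forms a hairpin that hinders splicing. Students would then reject real excisants as too pale. Just upstream of the start codon, the scar can be nearly harmless.

Write out the excised allele before ordering. Use directly repeated sites, trim cloning remnants, and choose an orientation that adds no start codon.

The evidence is thin and laboratories report mixed results, so test the strain before class. Grow several PCR-confirmed excisants beside the wild type and white parent from equal inocula, and use the onset and depth of colour to set the scoring day and threshold.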